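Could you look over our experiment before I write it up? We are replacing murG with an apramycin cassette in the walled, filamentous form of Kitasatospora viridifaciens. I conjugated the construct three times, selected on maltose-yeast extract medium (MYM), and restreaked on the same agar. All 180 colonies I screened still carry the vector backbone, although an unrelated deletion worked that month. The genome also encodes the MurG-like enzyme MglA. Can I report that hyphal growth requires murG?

Calling murG essential would mistake failed recovery for an inability to grow. MglA can replace MurG, yet the deletion can be unobtainable on MYM, where established mutants grow and sporulate normally.

Repeat the selection on high-sucrose L-phase medium (LPMA). Autoclave 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, then add 25 mM magnesium chloride and 5% horse serum.

1. Plate the conjugation at 30°C. After about 20 hours, overlay with apramycin (50 µg/mL) and nalidixic acid.
2. Allow a week, keeping plates for two.
3. Restreak and screen for apramycin-resistant, backbone-sensitive colonies entirely on LPMA, because murG is lost at the second crossover.
4. Exclude intact murG by sensitive PCR, since these cells carry multiple chromosomes.
5. Move confirmed mutants promptly to MYM, as prolonged osmotic stress can select wall-free variants. Compare their hyphae and spores with the parent's after seven days.

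The evidence is qualitative and the mechanism unknown, so select on MYM in parallel, with your unrelated deletion as a control.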